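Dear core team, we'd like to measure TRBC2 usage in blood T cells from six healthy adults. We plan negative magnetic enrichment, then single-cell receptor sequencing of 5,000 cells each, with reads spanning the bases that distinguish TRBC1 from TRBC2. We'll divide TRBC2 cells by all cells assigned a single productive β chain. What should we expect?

Dropping unassigned cells distorts a proportion when one type is preferentially missed. That can happen with these chains in flow cytometry: an antibody such as SAM.2 may leave dim TRBC2 cells among the negatives, even where JX1.1 resolves them. Reports conflict, so anyone staining should validate a TRBC1/TRBC2 pair locally, keeping TRBC1-only estimates for healthy cells with two clean peaks.

That error, though, requires an antibody to decide which chain a cell carries. Your assignments come from sequence, and no anti-TRBC2 reagent selects or scores the cells. Expect roughly 60% TRBC2, with some donor variation, and calculate it as you propose.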